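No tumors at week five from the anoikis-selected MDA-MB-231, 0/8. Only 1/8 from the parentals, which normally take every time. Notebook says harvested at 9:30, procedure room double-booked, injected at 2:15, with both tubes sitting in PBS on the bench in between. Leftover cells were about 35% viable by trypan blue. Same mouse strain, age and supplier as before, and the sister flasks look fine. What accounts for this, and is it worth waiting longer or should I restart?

Restart now. Nearly five hours in room-temperature PBS almost certainly explains this, given the 35% viability and failed parentals. The survivors were probably damaged too, so this says nothing about anoikis selection. Late tumors may appear, but the comparison would be uninterpretable.

1. Expand the sister flasks, and confirm that the selected cells still resist anoikis.
2. Harvest only once the room is yours, keep cells on ice and inject within 30 to 60 minutes, alternating groups.
3. Require at least 90% viability, give your usual dose by live count and recheck the leftovers.
4. If you're delayed much beyond an hour, replate and harvest another day.

Use fresh mice, since late growth would confound reinjection. If promptly injected parentals also fail, test for mycoplasma and thaw an earlier vial.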